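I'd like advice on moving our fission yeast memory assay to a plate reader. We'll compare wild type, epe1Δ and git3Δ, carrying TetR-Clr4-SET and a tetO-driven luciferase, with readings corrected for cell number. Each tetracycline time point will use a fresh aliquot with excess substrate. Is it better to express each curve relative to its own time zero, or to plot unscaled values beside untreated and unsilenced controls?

Substrate depletion is the familiar worry with luciferase, but your fresh aliquots avoid it.

Consider instead what scaling assumes. Setting every group's first reading to one treats them as having begun in the same condition, although a constitutive mutation has been acting all along. Any head start vanishes from the graph. If git3Δ is already bright, it has little room to rise, and its flat curve could pass for the durable silencing of epe1Δ.

With tetO-gfp+, git3Δ really is poorly silenced before tetracycline. Low glucose weakens silencing too, although both lower Epe1 and increase spreading at a native boundary. The cause is unknown, so I suspect the same of your luciferase without being sure.

Choose the unscaled plot, and collect the untreated readings first. Place each strain between silenced wild type and the unsilenced control. Because a well gives only an average, also check starting distributions by cytometry in the corresponding GFP strains, remembering that this is a different reporter. Compare decay, by doublings as well as hours, only between strains that begin alike. If git3Δ starts brighter, report defective initial silencing and make no inheritance claim, since no ratio restores matching chromatin.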